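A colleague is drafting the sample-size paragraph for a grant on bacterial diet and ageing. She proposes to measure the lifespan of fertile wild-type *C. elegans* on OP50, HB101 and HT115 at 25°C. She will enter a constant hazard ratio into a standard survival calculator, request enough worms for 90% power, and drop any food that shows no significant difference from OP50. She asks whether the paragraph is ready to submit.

The paragraph needs a different primary test. Standard calculators assume a logrank analysis and an effect on mortality that holds throughout life. These foods add approximately 15% to mean lifespan, but act mostly in the first ten days of adulthood. Later deaths can swamp that effect in logrank, so she risks overstating her power and dropping a food that works.

She should prespecify the generalized Wilcoxon test, which weights early deaths most, and estimate numbers by simulation. To do that, she can resample lifespans from existing data, or from a parallel pilot of 70–80 worms per food, at several candidate group sizes. She then runs Wilcoxon on each simulated experiment and takes the smallest size at which 90% reach her significance threshold.

The proposal should also promise logrank results, since her primary test is less able to see late effects. Her rule for dropping a food should require replication and a confidence interval for the mean difference that excludes any worthwhile gain.

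I recommend submitting once the numbers have been recalculated for Wilcoxon and that rule has been rewritten.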